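A pharmacologist would naturally assume that if a drug response disappears when a kinase's dimer interface is mutated, the response needs dimers. But the BRAF interface mutation R509H also weakens the binding of certain inhibitors, probably because interface and drug pocket change shape together. The response may fade simply because less drug is bound.

My other reading was on TKS5, a scaffold protein. A double mutation in its lipid-binding domain removes it from endosomes, making lipids look essential. Taken singly, the substitution that stops lipid binding barely affects recruitment. The other breaks association with a membrane protein and abolishes it. In both cases an unintended loss is charged to the intended one.

Now for my own job.

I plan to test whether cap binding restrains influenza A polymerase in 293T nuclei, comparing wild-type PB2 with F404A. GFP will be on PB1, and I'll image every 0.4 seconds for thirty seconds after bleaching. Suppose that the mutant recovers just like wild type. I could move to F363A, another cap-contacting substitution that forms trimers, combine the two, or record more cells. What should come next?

Reaching for a harsher mutation gives me another chance to break something unintended. Cap binding is my equivalent of dimerisation or lipid binding, while contact with a slow host protein is the possible bystander. Losing that would accelerate recovery, and I'd announce that caps restrain the polymerase.

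F363A is known to have such a defect. Despite normal assembly, it loses most association with RNA polymerase II (Pol II), which probably accounts for some of its roughly fourfold speed-up. A double mutant might well inherit this. F404A keeps Pol II and normal speed, but has a problem that neither analogy predicts: labs disagree on whether it loses cap-dependent activity.

So I'll first test my F404A against wild type for direct cap binding and cap-dependent transcription. I'll also purify through PB1 and measure serine-5-phosphorylated Pol II per complex. If both cap activities are lost and Pol II stays, I'll accept that cap binding probably matters little to bulk mobility. Otherwise I need another mutant, which must pass those same tests before I interpret its recovery.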